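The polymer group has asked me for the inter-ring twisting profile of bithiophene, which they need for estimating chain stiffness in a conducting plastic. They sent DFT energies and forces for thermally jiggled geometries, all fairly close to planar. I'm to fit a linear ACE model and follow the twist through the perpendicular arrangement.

Most people would center the energies and trust the slightly better test score. But ACE's interactions die away with distance, so centering prices loose atoms like bound ones, and my unsampled perpendicular barrier could become a trough.

Instead I'll compute isolated carbon, hydrogen and sulfur in their ground spin states with matching DFT settings, and freeze the one-body terms there. I'll subtract every atom's value from each total and fit the remainder alongside forces, uncentered and without an intercept. The evidence is slim, so I'll spot-check twisted geometries with DFT.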